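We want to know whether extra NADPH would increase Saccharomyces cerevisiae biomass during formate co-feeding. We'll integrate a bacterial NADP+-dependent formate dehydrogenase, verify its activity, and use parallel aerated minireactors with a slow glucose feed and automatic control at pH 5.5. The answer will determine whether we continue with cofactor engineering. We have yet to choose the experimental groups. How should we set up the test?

Drifting pH is the familiar nuisance with formate, and your controllers take care of it. Less obvious is that your way of probing a shortage may aggravate a stress imposed by the feed. Whenever supplying something also injures the recipient, a lack of response can't show that it already had enough.

Here formate can inhibit the last step of the respiratory chain, aeration provides oxygen, and the enzyme loads the NADPH pool. If reactive oxygen species (ROS) rise as a result, biomass will understate the value of NADPH, and you might close a promising project. I'd call this a suspicion in baker's yeast. The evidence is from a single Yarrowia lineage, and the wider findings are mixed, with added NADPH often proving protective.

Choose groups that can reveal an enzyme masking its benefit through oxidative damage. Run the parent and the engineered strain both unprotected and with an antioxidant, using three or more independent clones. A starting dose is 10 mg/L butylated hydroxytoluene from a 1,000-fold acetone stock. Check that the parent tolerates it, and put equal acetone in the other vessels. Sample every group for ROS, staining with 20 µM dichlorofluorescin diacetate for 30 minutes and normalising to OD.

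If protection raises the engineered-to-parent biomass ratio and takes it above one, confirm with a second kind of protection and continue the project. If ROS stay high without a rescue, improve the protection before deciding. Move on to in vivo flux, ATP supply or assimilation only if growth shows no advantage with ROS under control.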